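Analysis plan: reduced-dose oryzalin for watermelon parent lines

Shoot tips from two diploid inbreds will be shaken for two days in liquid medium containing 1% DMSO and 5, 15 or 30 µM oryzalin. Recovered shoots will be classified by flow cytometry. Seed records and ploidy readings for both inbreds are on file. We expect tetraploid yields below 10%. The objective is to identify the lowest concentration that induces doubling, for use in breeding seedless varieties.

The expected yields are low enough that shaking with solvent might supply them unaided. Such handling can produce tetraploids and mixoploids from diploid explants, so the lowest dose giving a tetraploid need not be an active dose. This background is poorly characterized and will be measured in each inbred.

Each will have a concurrent 0 µM group matched for size, DMSO, shaking, duration and subculturing. We will aim for at least 60 survivors per group, since zero polyploids among n shoots gives a 95% upper limit near 3/n. Untreated stock will be rechecked for mixoploidy.

One shoot per survivor, including every control survivor, will be scored as diploid, tetraploid, mixoploid or octoploid. The primary estimate will be treated minus control tetraploid yield per starting explant, with a 95% confidence interval and Fisher's exact test. Yield per survivor and mortality will be compared likewise.

A concentration will be called active only if it clearly exceeds its control, with a rising dose response as support. Otherwise, its contribution will be reported as unresolved.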